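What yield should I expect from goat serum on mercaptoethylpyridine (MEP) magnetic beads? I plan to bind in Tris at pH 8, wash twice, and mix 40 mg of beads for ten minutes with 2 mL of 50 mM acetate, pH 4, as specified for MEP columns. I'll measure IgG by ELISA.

Best answer: You are taking a recipe meant for flowing liquid and applying it once to a thick suspension. In a closed tube, the buffer is never replenished and released protein can rebind, so much may stay on the solid. Your beads are at 20 mg/mL, and a thin eluate could make good serum look poor.

With rabbit antibody at that concentration, your buffer can release less than a fifth of what bound. Going below pH 4 may achieve nothing, while 0.5 M acetate frees about three quarters, at lower purity, probably through better buffering, a salt effect, or both.

For goat IgG this is only a suspicion, and results vary among labs anyway. Split your loaded beads among 0.05, 0.1, 0.5 and 1 M acetate, all at pH 4 and 20 mg/mL. Divide eluted IgG by bound IgG, check albumin on a gel, and take the weakest buffer that yields enough.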